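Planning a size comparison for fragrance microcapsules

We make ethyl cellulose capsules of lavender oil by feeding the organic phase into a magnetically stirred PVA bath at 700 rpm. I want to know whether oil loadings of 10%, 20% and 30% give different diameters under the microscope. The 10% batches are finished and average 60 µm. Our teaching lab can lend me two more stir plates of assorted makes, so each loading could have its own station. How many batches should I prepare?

Start with three independent batches per loading, but change the station plan first. If each loading has its own plate, any difference between plates will be counted as an effect of oil.

Your capsules begin as droplets broken up by the bar. Different makes set to 700 rpm need not deliver equal agitation, and mean size can shift by about a third. For you, that would be something like 20 µm, which could create a trend or cancel a real one.

I would organize the work as follows.

1. Use the original plate for everything if time allows. Keep the same vessel, bar and feed needle too, since hardware affects size.
2. Make 10% oil your reference, with three batches and at least 200 measured capsules. Repeat that recipe after any equipment change.
3. Prepare the 20% and 30% batches with speed, polymer concentration and PVA held constant. Record shape as well as diameter.
4. If you must borrow a plate, run all three loadings on it as well as on the original. Two plates with three batches per combination means eighteen batches.
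5. Calculate each batch's mean, then fit log(mean diameter) = loading + plate + loading × plate. Individual capsules are not replicates. With only one plate, drop both plate terms.
6. Look for the loading trend on each plate, and give separate estimates if they disagree in magnitude.

Adding batches to your original plan would only measure each station's bias more precisely. Nor can you dismiss the problem by arguing from size scaling as 1/rpm that the dials could never be so far off. Magnetic coupling and plate design may affect mixing in ways that estimate leaves out.

The evidence for this effect is limited and concerns another polymer, so your plates may differ more, less or hardly at all. Running the reference on each will tell you.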